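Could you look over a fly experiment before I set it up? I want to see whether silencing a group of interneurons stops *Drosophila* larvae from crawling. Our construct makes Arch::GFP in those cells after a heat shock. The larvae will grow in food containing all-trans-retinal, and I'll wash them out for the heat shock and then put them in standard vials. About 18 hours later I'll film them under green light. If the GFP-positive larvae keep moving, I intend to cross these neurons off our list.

A light-induced stop comes at the end of a chain: the animal makes Arch, the protein binds retinal, light drives it to silence the cell, and that cell matters for movement. A larva will keep crawling if any link is missing. GFP confirms only the first.

Your standard vials are the weak point. In *C. elegans*, animals reared on retinal and taken off it at heat shock, or 3 hours afterwards, show no Arch-dependent paralysis. With uninterrupted feeding, roughly nine in ten stop. Larvae might carry over enough from their earlier meals, but I wouldn't discard a set of neurons on that assumption.

Here is what I would do.

1. Prepare recovery vials with retinal at your usual fly dose, and protect them from light. Use these as the default from heat shock until filming.
2. Rear a small share of the same egg collection without retinal, and induce all the larvae together.
3. Form three groups of about 15. One stays on retinal throughout, one never receives it, and one follows your proposed move to standard food.
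4. Film every group at 18 hours with identical lighting, and record the fraction that stop. Worms need about 12 hours to develop their full response, well after GFP appears, so your interval is a sensible first choice, though fly timing could differ.
5. If your schedule does worse than continuous feeding, try giving those larvae retinal for 3 hours and film them again. Recovery would point to the feeding schedule.
6. If even the continuously fed group keeps crawling, confirm that the same induction and lighting can stop larvae expressing Arch in motor neurons before you interpret the result.

Use standard vials only if they match a clear response on continuous retinal. For deciding whether these interneurons stay on your list, use the larvae that were fed retinal right up to filming.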